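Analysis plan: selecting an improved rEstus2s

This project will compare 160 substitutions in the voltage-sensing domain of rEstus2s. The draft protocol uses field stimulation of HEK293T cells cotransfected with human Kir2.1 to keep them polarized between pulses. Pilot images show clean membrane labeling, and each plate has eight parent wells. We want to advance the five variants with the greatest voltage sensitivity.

Ranking by response relative to the parent is customary, but here it would also reward resistance to Kir2.1. Even without conducting, this channel weakens the indicator and shifts its midpoint positive, and the loss differs between mutants.

We will therefore use Kir2.2, dosed according to measured resting potential. Beforehand, we will clamp the parent and several variants with and without it, normalize fluorescence to −120 mV, and calculate loss = 1 − ΔF(with channel)/ΔF(alone), where ΔF spans −120 to +80 mV. Screening will begin only if losses and midpoint shifts are small and rankings agree.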